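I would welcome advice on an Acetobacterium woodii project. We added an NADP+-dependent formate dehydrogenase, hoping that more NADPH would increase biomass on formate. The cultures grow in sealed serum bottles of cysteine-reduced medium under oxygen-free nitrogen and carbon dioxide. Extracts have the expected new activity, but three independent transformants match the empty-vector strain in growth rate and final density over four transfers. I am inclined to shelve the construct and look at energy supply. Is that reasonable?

Yes, it is. An active NADPH enzyme can sometimes conceal its own benefit in aerated cultures, where formate inhibits the respiratory oxidase and stray electrons turn oxygen into damaging species. Reports on that effect vary, so anyone with an aerobic strain should check it by comparing construct and parent with and without an antioxidant. Your cells grow in reduced medium under oxygen-free gas, however. There is no oxygen to receive those electrons, and you can take the growth comparison at face value.

1. Close out the existing data. Calculate the engineered-to-control ratios for growth rate and final density, with confidence intervals on the log scale. Treat each transformant as a replicate, since successive transfers are not independent. Check that the intervals exclude the smallest gain you would care about.

2. Measure formate consumed, acetate formed and dry weight in both strains. Include bottles without formate, particularly if the medium contains yeast extract. Compare biomass per formate consumed, because equal density need not mean equal yield.

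3. Check whether the enzyme changes anything inside the cell. An extract assay shows capacity under the conditions you supplied. Rapidly quenched NADPH and NADP+ measurements will show whether the pool has shifted, although they do not measure flux directly.

4. Test your energy hypothesis. Acetogens make very little ATP from formate, so it is a sensible next candidate. Give both strains a small fructose supplement, with fructose-only controls, and see whether the mixture supports more biomass than the separate substrates predict. Interpret this cautiously, since fructose also supplies carbon.

5. Record final pH and residual formate. Consuming a formate salt makes the medium more alkaline, which could stop both strains at the same point.

If yields match and pH is not setting the endpoint, freeze the transformants, record that the construct gives no useful gain under these conditions, and move on to ATP supply and assimilation.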